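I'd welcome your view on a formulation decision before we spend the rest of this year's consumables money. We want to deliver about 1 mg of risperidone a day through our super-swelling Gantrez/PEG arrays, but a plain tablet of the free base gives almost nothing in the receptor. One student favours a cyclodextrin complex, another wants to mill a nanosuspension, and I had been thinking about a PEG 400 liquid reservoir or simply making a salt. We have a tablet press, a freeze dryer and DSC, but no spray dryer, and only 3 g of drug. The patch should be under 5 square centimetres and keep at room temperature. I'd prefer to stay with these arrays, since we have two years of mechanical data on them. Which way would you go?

I would make a salt in situ and freeze-dry it into a fast-dissolving wafer. Dissolution is the likely bottleneck, and risperidone is much more soluble in acid. Cyclodextrin adds bulk and may weaken your arrays, nanocrystals must dissolve before crossing the gel, and PEG 400 complicates sealing and storage.

1. Spend about 200 mg screening tartaric, citric and lactic acids at one to two molar equivalents. I would start with tartaric, which is used in the oral solution.
2. Run the best solution through your arrays on skin before buying anything. If delivery remains poor, check insertion and extract the gel, since cationic drug may bind to Gantrez or precipitate as the pH rises. Confirm receptor sink conditions too.
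3. Freeze-dry wafers containing 5 to 10 mg of drug, using about 5% w/v mannitol with a little PVP. On a 4 cm² daily patch, you would need 10 to 20% delivery, which is plausible but needs demonstrating. Fifty wafers use at most 500 mg.
4. Store them in foil with desiccant for a month at 25 and 40 °C, checking assay, redissolution and DSC.

If precipitation or binding limits delivery, try hydroxypropyl-β-cyclodextrin, freeze-dried with the drug and just enough acid to dissolve it. However, reservoirs made mostly of it can make Gantrez/PEG needles leave their tips in skin, which dry mechanical data won't predict. Lower loads are uncertain, so inspect needles and skin after 24 hours, alongside a control with glucose replacing cyclodextrin. If only cyclodextrin causes tip loss, that route needs another hydrogel, such as PVA/PVP crosslinked with citric acid.

Hold back half your drug and money until the skin results are in.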